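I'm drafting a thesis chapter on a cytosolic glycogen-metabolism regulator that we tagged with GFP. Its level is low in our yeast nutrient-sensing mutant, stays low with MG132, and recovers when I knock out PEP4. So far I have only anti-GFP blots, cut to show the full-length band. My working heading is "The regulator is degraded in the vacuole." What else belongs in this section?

The section needs evidence that the regulator gets there. A PEP4 knockout can restore a protein that remains cytoplasmic, possibly by altering the nutrient signals that destabilize it, although that mechanism is unproven.

Begin with CMAC imaging of wild type, both single mutants and the double. Score vacuolar and cytoplasmic GFP cell by cell in independent cultures. Your heading predicts vacuolar buildup in the double mutant and luminal signal in the sensing mutant.

Repeat the blots uncut, alongside an endocytosed GFP-tagged permease. Find free GFP at about 27 kDa and calculate free / (free + full-length). Delivery should raise this in the sensing mutant, and the knockout should lower it. Add phosphatase-treated lanes, because lost phosphorylation upon rescue would point upstream.

Finally, validate MG132 on a known substrate and run a cycloheximide chase in the double mutant, with untreated samples because the drug activates TORC1. If decay persists, block both pathways.

Keep your heading if vacuolar buildup and Pep4-dependent cleavage both appear. Until then, use "Loss of the regulator requires Pep4," and explain that the requirement may be indirect.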